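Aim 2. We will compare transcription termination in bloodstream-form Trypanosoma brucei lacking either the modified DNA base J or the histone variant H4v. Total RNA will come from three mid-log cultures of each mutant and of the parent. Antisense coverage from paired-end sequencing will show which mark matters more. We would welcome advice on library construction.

Review. Your readout, antisense coverage, adds together every kind of antisense molecule that a library admits. A large change in a minor contributor scarcely moves such a sum. Protein chemists meet this when an antibody binds both singly and doubly phosphorylated protein: a drug can turn one into the other while the blot looks much the same.

Here the inclusive measurement is the rRNA-depleted library, which recovers 10–100 times more wild-type antisense than a poly(A) library. Probably because of that background, it shows almost nothing of the peaks that poly(A) selection reveals near termination sites after J loss. You could wrongly dismiss J.

Choosing poly(A) alone would also distort your ranking, for a reason that arithmetic would not predict. H4v loss raises antisense up to about twofold across whole transcription units in depleted libraries, yet barely registers after selection.

Please budget for both. Split each of the nine samples into a stranded oligo(dT)-selected library and a stranded, random-primed, depleted library. Convert counts to reads per million mapped reads, and divide mutant by parent within each preparation. Score local peaks separately from unit-wide increases, and state the RNA fraction beside every result.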